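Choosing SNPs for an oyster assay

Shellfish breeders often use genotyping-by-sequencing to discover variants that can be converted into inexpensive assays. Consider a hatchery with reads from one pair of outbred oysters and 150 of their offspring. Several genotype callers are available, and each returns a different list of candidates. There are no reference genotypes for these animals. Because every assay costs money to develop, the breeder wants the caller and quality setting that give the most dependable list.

A quick ranking could favour the caller whose list contains the most nonexistent SNPs. False heterozygous calls chiefly make invariant sites look like rare variants. A test restricted to shared, segregating markers never visits those sites, and even a severe genotype quality (GQ) cutoff may leave them in place. Assays designed from them would detect no variation.

The remedy is to assign every reported site to a Mendelian class and keep separate error totals.

1. Discard unrelated or poorly sequenced animals, repeats, and sites fixed for the alternative allele. Filter on GQ and retain sites called in roughly 80% of animals or more.

2. For the n animals called at a site, find Ho = heterozygotes/n and MAF = minor allele copies/(2n). These are safer guides than two fallible parental calls.

3. Treat Ho <0.2 as AA×AA and count each call bearing the minor allele. Otherwise similar callers can differ many times over in this class.

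4. For Ho of 0.2–0.8, treat MAF ≤0.37 as AA×Aa, counting minor-allele homozygotes and inconsistent parents. Treat higher MAF as Aa×Aa, counting homozygous parents. Calls in these two classes make up the yield.

5. Treat Ho >0.8 as AA×aa, counting homozygous offspring and heterozygous parents. A bias towards heterozygotes flatters a caller here.

6. Repeat at several GQ cutoffs. Plot the errors from steps 3 and 4 separately against yield, and those from step 5 against that class's calls. Select the caller and cutoff at comparable yield.

7. Take candidates with consistent parents and Ho around 0.4–0.6, allowing more latitude in small families. This eliminates most spurious SNPs from any caller.

In sound data, Ho gathers near 0, 0.5 and 1, segregating MAF peaks near 0.25 and 0.5, and linkage groups follow the chromosomes. The procedure cannot detect falsely heterozygous offspring at segregating sites, and its classes do not apply to inbred lines.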